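Every laboratory stock has baggage, and unless we look for it, we attribute it to our experiment. Take the mould Neurospora, which normally peppers duplicated DNA with mutations during mating. A common mapping strain scarcely does this, probably because its rid gene is faulty. Average it with its mate and you underrate the species.

Or take a hand-me-down yeast strain in which enzymes are compared by the growth they support. If something else holds it back, perhaps damage from past engineering, your best enzyme looks no better than a mediocre one. Either way, you have measured the background.

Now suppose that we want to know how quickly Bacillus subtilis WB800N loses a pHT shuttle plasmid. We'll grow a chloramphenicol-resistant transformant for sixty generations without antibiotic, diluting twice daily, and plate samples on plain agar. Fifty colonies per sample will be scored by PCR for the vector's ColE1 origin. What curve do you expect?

Our host stands where the mould and the yeast stood, since nobody has asked what it scores alone. You couldn't guess the answer from its usual genotype, but it has a pBR322-derived plasmid lodged in its chromosome, complete with that origin, bla and pieces of cat. So expect a flat line near one hundred percent, however fast the plasmid goes. We would declare it perfectly stable. Worse, the vector can recombine with that DNA, so our resistant founder might have no free plasmid to lose.

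Run this in a host without remnants, such as KO7. If WB800N itself is the subject, first demonstrate free plasmid in the founder with an uncut and a digested miniprep. Then score with primers that leave the untransformed host blank, and repeat the miniprep on positive colonies at the end.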